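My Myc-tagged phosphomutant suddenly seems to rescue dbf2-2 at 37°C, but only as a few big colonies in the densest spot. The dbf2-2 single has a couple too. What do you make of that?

Those are most likely spontaneous suppressors or revertants, and I wouldn't call it rescue. Real suppression should lift the whole population, giving even growth that continues down the dilutions. A few big colonies where you plated the most cells are rare events, and the dbf2-2 single is producing them too. A difference in their number means little, because it depends on how early a suppressor arose in each culture.

There are two other possibilities, both less likely:

- A few temperature-resistant cells may have come in from another strain or the pinning tool. Check the markers and mating type of the big colonies, and sterilise the tool between strains.
- The plate may have run slightly cool, although that usually gives a haze of growth across the spot. Check with a thermometer on that shelf, and avoid stacking plates.

To settle it, go back to the frozen stocks, streak at 25°C and grow three separate colonies of each strain, ideally including independent isolates of the double. Spot tenfold dilutions from OD 0.5 at 25, 30, 32, 34 and 37°C, and photograph on days two and three. Put wild type, dbf2-2, the phosphomutant alone and dbf2-2 with the Myc-tagged wild-type protein on every plate. That last control shows what the tag does on its own. The intermediate temperatures matter most, as modest suppression often shows only where dbf2-2 is just failing.

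If all the doubles grow evenly a dilution or two beyond the tagged control, you have real suppression. If you get scattered colonies again, there is no rescue at that temperature. Before attributing either result to the sites, repeat with an untagged phosphomutant, since a tag may matter only on the mutant protein and can occasionally even reverse an interaction. Should the isolates disagree, backcross and see whether growth segregates with the phosphomutant. Don't take anything from the 37°C plate for your working stocks, or you will carry the suppressor into every later experiment.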